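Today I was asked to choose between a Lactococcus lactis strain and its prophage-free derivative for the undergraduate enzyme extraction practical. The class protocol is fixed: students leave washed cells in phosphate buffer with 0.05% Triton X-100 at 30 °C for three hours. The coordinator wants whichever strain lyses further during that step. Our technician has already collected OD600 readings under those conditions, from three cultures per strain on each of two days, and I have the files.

My first thought is whether the detergent makes these readings unsuitable. It could if I were asking whether prophage removal affects autolysis at all. Triton disrupts the membrane and can flatten differences arising there, and untreated cells at 30 °C may hardly lyse. For that question I would cross detergent with temperature and rely heavily on plain buffer at 37 °C.

But the students will be lysing their cells in Triton at 30 °C. The technician measured the very process I am choosing a strain for, and an advantage that vanishes in detergent would be useless to the class. The existing files are what I need.

I will subtract the buffer blanks and work out 100 × (1 − OD at three hours/starting OD) for each culture. Next I will compare the strain means against the culture-to-culture spread and see whether the two days agree. If one strain is consistently ahead, I will recommend it. Otherwise either will do, and my note will say that this conclusion applies to the class extraction step.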